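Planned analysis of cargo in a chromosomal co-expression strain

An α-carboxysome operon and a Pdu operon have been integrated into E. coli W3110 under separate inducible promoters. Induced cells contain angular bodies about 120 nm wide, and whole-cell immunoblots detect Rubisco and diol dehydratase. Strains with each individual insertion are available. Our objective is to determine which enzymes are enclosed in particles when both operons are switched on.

Each culture will supply two equal portions of unbroken cells. Matching dimensions and mixed shells do not guarantee joint recovery, so relying on one isolation could hide an entire class of compartment.

Portion A will follow the carboxysome protocol: sonication in TEMB with CelLytic B, clarification, sedimentation at 47,000 × g and fractionation on 10–50% sucrose. Portion B will follow the Pdu protocol: B-PER II and lysozyme extraction in high-salt propanediol buffer, clarification, sedimentation at 20,000 × g and washing. No steps will be exchanged, since the source of selectivity has not been identified.

The primary result will be a two-by-two table of enzyme activity against preparation, supported by shell blots and electron microscopy. We anticipate Rubisco in A and dehydratase in B. That expectation has a narrow evidence base, so the single-insertion strains will undergo both protocols to test it here.

Absence from one preparation will not count as failed encapsulation. Missing activity will prompt assays of lysate and saved waste fractions. Whether any particles carry both cargoes will be examined separately by two-colour imaging of whole cells.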